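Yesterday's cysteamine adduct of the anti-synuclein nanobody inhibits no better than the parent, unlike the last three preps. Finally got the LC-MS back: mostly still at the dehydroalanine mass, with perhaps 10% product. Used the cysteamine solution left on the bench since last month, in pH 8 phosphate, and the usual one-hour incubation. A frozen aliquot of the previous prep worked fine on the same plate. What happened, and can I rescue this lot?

Your cysteamine has almost certainly oxidised to cystamine, which cannot add to dehydroalanine. A month in air at pH 8 is ample, and 10% conversion explains the parent-like activity. The lot is probably rescuable.

1. Desalt into degassed phosphate at pH 8 with 1 mM EDTA to remove the old reagent.
2. Make fresh 1 M cysteamine hydrochloride from dry solid and adjust it to pH 8.
3. Treat a small aliquot at your usual concentration, or start at 50 mM at room temperature. Leave out TCEP and DTT, which can attack dehydroalanine and the nanobody disulfide.
4. Check LC-MS at 30 and 60 minutes for the 77 Da gain. If conversion exceeds about 90%, treat the rest.
5. Desalt promptly and thoroughly, confirm that the disulfide is intact, and assay beside your frozen good prep.

If conversion is still climbing, allow another hour or two. If it stalls despite fresh reagent, the dehydroalanine may have reacted with a nearby lysine or histidine, which leaves the mass unchanged. That is effectively irreversible, so start again from the cysteine precursor.

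In future, make the solution on the day and keep the hygroscopic solid desiccated.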